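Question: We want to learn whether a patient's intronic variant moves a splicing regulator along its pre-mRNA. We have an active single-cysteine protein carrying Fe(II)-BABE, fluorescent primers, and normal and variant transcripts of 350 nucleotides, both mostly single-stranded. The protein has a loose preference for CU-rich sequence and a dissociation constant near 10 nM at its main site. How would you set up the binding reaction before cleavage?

Best answer: Think about how many places your protein could sit. Anything with relaxed sequence requirements finds near matches all along an exposed chain, and will occupy some if they are vacant. Your two transcripts share nearly all of those near matches. Cutting there could make the lanes look alike and hide the one shift you care about.

I would therefore try binding in dilute nuclear extract. People avoid it because it scavenges radicals, yet it can give better contrast than a purified reaction, probably because its RNA-binding proteins cover the incidental sites. The evidence is narrow, so keep an extract-free set alongside.

Heat and snap cool the RNA, and use it at 0.1 µM with 9% splicing-competent extract, 1 mM ATP and 20 mM creatine phosphate. Try conjugate at 0.9 and 1.2 µM. Bind for 30–45 minutes at 30°C, chill, then cleave for 10 minutes on ice with fresh reagents: 5 mM ascorbic acid and 0.025% peroxide. Compare the alleles in whichever condition reproducibly lifts cuts furthest above a matched, mock-conjugated cysteine-free control.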